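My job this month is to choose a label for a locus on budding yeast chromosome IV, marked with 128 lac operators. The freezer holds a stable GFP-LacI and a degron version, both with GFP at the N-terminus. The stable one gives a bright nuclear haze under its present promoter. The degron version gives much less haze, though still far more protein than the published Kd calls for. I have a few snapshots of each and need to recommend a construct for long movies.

The darker nucleus is tempting, but I need to ask what happens to bound protein. If it is degraded, its site empties just as if it had dissociated. With rate constants for dissociation, degradation and association, Kd,app = (koff + kdeg)/kon. LacI's koff is small, so turnover can dominate. Below saturation, I should be prepared for degron spots roughly fifteen times dimmer at the same haze, far more than slow GFP maturation explains. Exposure will not rescue a movie, since an r-fold dimmer spot needs about r² times as long when background shot noise dominates.

So I will put stable protein under a weak promoter. I will also move GFP to the C-terminus and use symmetric operators, each worth severalfold. Nucleosome exclusion can wait, as it gains less than twofold.

To choose the level, I will image a spread of expression with fixed settings, using unlabelled yeast for autofluorescence and analysing each variant separately. For every cell I will integrate the background-subtracted spot and a nuclear ring around it. Where spot intensity stops climbing with background, I will take that plateau as two molecules per operator, so N = 256.

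Free concentration is then C = 256 × (ring/plateau)/(ring area × depth of field × Avogadro's number), with one cubic micrometre equal to 10⁻¹⁵ litres. I will fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) with n free, and recommend the lowest expression near saturation. If all cells are saturated, I can give only an upper bound on Kd,app.

My checks are that a half-length array halves the plateau and that tagged proteins of known abundance support my concentrations. Incomplete filling at the plateau would inflate my Kd. The fifteenfold guide comes from just one degron, and direct interference could contribute, so I will measure our ratio at matched background rather than derive it from half-life.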